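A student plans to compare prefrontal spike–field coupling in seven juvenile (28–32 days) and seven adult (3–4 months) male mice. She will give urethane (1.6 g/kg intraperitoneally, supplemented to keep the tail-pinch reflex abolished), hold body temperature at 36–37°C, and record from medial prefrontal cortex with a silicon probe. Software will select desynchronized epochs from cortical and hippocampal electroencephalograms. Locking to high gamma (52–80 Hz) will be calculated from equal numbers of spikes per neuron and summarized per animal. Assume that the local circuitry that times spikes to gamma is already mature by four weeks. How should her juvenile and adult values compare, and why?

Her juvenile and adult mice should show about the same strength of locking to high gamma, with overlapping per-animal values and no systematic age difference.

Gamma locking arises mainly from local interactions between pyramidal cells and fast-spiking interneurons. Rhythmic inhibition leaves brief windows in each cycle when neurons are most likely to fire, and the precision of those windows depends on synaptic kinetics and connectivity. If this circuitry is mature by four weeks, mice aged 28–32 days already have the timing mechanism that adults use. Other prefrontal features continue to develop through adolescence, but changes in firing rate or field amplitude need not alter how tightly spikes cluster around a gamma phase.

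The main thing to consider is whether urethane affects the two ages differently, since coupling depends on brain state. To create a false age effect, it would have to leave the groups in appreciably different states during the analysed periods. Here, both are maintained at the same reflex endpoint and temperature, and only desynchronized epochs are used. If one age spends longer in slow-wave activity, that mainly changes how much usable recording she obtains. Urethane may shift coupling away from waking values, but both groups share that influence, and it gives no good reason to predict a gap between them.

The analysis also supports a fair comparison. Common locking measures are inflated when few spikes are available, so using equal numbers per neuron prevents a slower-firing group from appearing more tightly coupled. Summarizing per animal stops a mouse with many recorded neurons from dominating the result.

She should report the age difference with its confidence interval, based on seven mice per group, and expect an estimate near zero, consistent with gamma spike timing being adult-like by four weeks.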